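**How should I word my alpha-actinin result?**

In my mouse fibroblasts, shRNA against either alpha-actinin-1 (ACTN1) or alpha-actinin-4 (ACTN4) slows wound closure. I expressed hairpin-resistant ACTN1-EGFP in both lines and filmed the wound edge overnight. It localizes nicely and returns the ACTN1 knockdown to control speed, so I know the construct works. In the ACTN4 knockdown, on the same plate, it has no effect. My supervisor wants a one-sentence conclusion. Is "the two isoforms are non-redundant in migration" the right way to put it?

**Best answer**

For now, your sentence is: "ACTN1-EGFP restored migration after depletion of ACTN1 but not ACTN4; because EGFP may restrict substitution, replacement by untagged ACTN1 has yet to be tested."

The weak link is "I know the construct works." You know that it works well enough for ACTN1's normal duties. Standing in for ACTN4 could take more activity, or a binding surface that EGFP partly covers. A fusion can thus pass its own rescue perfectly and fail a cross-rescue that the native protein would pass. Good localization and a shared plate do not rule this out.

To claim non-redundancy, you need to redo the cross-rescue with the EGFP removed.

1. Make hairpin-resistant ACTN1 and ACTN4 with no tags. Express EGFP from an IRES or second promoter on the same plasmid so that you can still find the cells.
2. In each knockdown, run EGFP alone, untagged ACTN1, untagged ACTN4 and your existing fusion. Include cells with a control hairpin.
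3. Blot with isoform-specific antibodies. If the fusion is scarcer than untagged ACTN1, a difference in rescue might simply reflect dose.
4. Measure each rescue against the EGFP-only knockdown, to see whether it helped, and against control cells, to see whether recovery was complete.
5. Look at untagged ACTN1 in the ACTN4 knockdown. If it rescues, report that ACTN1 can substitute at that expression level. If it fails despite good expression and self-rescue, and ACTN4 does rescue, you have evidence of an ACTN4-specific role.
6. Reach separate verdicts for the reverse swap and for other measurements. Restoring migration need not restore adhesion.

You may get the same answer again, since tags are often harmless. The evidence for this error is narrow and establishes neither its frequency nor its mechanism. Had your fusion rescued the ACTN4 knockdown, you could have accepted that as substitution.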